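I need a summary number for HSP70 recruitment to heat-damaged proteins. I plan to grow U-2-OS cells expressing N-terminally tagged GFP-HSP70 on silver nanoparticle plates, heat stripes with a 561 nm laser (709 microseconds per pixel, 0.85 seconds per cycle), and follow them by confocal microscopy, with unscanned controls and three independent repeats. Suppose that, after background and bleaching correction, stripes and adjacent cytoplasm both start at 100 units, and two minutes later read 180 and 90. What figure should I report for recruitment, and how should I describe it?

I can see two natural comparisons here. Against its own baseline, the stripe rises to 180/100, or 1.8-fold. Against adjacent cytoplasm, it goes from a ratio of 1.0 to 180/90, or 2.0.

My first concern is whether the falling denominator inflates the result. With bleaching already corrected, a 10% drop is what I would expect as chaperone moves from its surroundings into the stripe. That is part of the redistribution, although it means I shouldn't say that the amount in the stripe doubled.

I also wonder whether heating simply makes GFP brighter. It would need to do so by 80%, yet warming generally dims GFP, and such a small region cools long before two minutes. Accumulation is much the likelier explanation, though fluorescence alone doesn't identify what the chaperone binds.

I would report a 2.0-fold enrichment of GFP-HSP70 in heated stripes relative to adjacent cytoplasm at two minutes, up from 1.0 before heating. Alongside it I would state that stripe fluorescence rose 80% and adjacent fluorescence fell 10%. I would calculate the ratio per cell, summarise it across the three repeats, and describe it as local enrichment consistent with recruitment to heat-damaged proteins.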